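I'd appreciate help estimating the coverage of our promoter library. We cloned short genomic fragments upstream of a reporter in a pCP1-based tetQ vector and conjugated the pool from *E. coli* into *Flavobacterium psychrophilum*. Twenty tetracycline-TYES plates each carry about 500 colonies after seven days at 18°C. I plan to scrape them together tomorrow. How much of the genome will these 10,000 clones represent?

Plates like yours can fill with recipients that never received a plasmid, because tetracycline-TYES can admit hundreds by days 6–7. Your library size is therefore unknown, so postpone pooling.

Run a matched mating with plasmid-free donors, since strains may differ, and extract plasmid from random restreaked colonies. Base coverage on total colonies × fraction confirmed. If the control grows comparably, rebuild with aac(6′)-aph(2″) replacing the tetQ coding sequence and select on 10 µg/mL gentamicin. Harvest around days 3–4, while the new control is blank, and verify a sample again.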